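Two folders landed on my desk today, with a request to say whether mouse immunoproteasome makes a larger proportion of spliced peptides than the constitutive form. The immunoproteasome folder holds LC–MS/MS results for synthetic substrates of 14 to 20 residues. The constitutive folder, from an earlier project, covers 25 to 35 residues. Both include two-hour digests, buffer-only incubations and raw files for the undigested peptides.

The natural first move is to compare one pooled percentage per folder. But I would expect the shorter substrates to win even with identical enzymes, despite having fewer possible pairings. More of their products retain an original end, and that class is around half spliced, against some 13% for the interior.

I will clean the lists first. Subtracting buffer-only hits leaves behind anything the enzyme carved from a synthesis impurity, so I will also look for deletions and other faulty precursors in the undigested files and remove products carrying their junctions.

Then I will sort products by whether any part includes the substrate's first or last residue, flagging ambiguous ones. Each substrate gets a terminal spliced fraction and an internal one. I will compare enzymes within each class, bootstrapping whole substrates for intervals.

Those rough levels may not hold for immunoproteasome, and the sequences differ between folders too. Before claiming an enzyme difference, I will ask for both preparations to digest the same long substrates, freshly synthesized so that we can also confirm key products.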